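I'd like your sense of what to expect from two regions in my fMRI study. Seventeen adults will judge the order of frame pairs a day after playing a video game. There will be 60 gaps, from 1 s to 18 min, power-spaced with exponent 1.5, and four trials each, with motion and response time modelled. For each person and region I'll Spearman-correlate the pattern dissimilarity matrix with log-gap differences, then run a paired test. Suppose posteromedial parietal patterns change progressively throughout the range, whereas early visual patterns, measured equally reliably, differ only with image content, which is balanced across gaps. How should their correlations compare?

Let's ask what separates these regions besides gap coding. Unequal noise would attenuate their correlations differently and would not cancel in a paired test, but here reliability is matched. Both also share the same trials and model. Frames close in time often look alike, which could give visual cortex a gap signal, but your content is balanced, and response time and motion are modelled.

Could the longest gaps manufacture a gradient? We have 1,770 pairwise comparisons, and each gap enters only 59. Spearman ranking limits their leverage, while the logarithm compresses the long end, so the last two gaps differ by only about 0.03 log units. A broad short-versus-long split could give a positive correlation without a gradient, but we have supposed progressive parietal change throughout the range. Those extreme comparisons therefore reflect real structure, and they give visual cortex nothing systematic to correlate with.

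We should expect positive correlations in posteromedial parietal cortex and correlations scattered around zero in early visual cortex, with the paired difference favouring parietal. Four trials per gap make individual patterns noisy, so the parietal coefficients may be small, and significance across 17 people will depend on signal strength, but the expected direction is clear.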